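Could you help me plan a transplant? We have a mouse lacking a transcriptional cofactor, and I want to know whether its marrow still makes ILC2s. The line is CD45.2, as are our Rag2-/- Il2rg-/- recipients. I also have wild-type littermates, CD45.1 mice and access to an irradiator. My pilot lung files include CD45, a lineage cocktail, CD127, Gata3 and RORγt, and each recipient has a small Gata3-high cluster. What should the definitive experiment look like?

The most important change is to add ST2, CD25 and hosts that receive no marrow. Rag2-/- Il2rg-/- lungs can retain immature Lineage- CD127+ cells, some Gata3-high, which lack both markers. They could explain your whole cluster even if the knockout makes no ILC2s, and they could appear in every recipient. The evidence is descriptive staining of unirradiated lungs, and some labs see no such cells, so test your own animals.

1. If possible, obtain hosts with a congenic allele or reporter that separates them from every donor. Mixing in CD45.1 marrow will not distinguish knockout cells from your present hosts.

2. Set up knockout-marrow, littermate-marrow and no-marrow groups. Give all three two 200 cGy doses four hours apart, inject two million cells per transplanted mouse the next day, and harvest at six weeks. Do not count on irradiation to clear the resident cells.

3. Stain the groups together. Gate Lineage- CD127+ Gata3-high RORγt- cells, then ST2+ CD25+ cells. That last gate must be essentially empty without marrow and well populated with littermate marrow. Compare cells per lung as well as percentages.

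4. Verify each graft through donor B or T cells, so that a failed injection is not read as a developmental block.

5. Conclude that the knockout makes ILC2s if ST2+ CD25+ cells clearly exceed the no-marrow level. Gata3-high cells without those markers might be host cells, arrested donor cells or donor cells with altered marker expression. Call them inconclusive until a donor label or genotyping of sorted cells settles their origin.

6. If you run competitive chimeras, include wild-type CD45.1 plus littermate CD45.2 marrow, with identical conditioning and timing, because engraftment can favor either side. Within each mouse's mature gate, divide CD45.2 by CD45.1 values for counts and marker intensities, then compare knockout ratios with control ratios.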